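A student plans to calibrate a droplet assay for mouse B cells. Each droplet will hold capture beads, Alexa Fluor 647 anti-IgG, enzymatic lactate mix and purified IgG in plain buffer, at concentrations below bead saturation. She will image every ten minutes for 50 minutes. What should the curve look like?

Excess IgG could bend the curve downward, but these concentrations stay below saturation. A subtler question arises whenever two assays share a compartment, because a living sample and one assay's reagents can together damage the other's reporter. With this mix, many live B cells destroy the dye's fluorescence, probably by oxidation, and their secretion becomes unmeasurable.

That loss needs cells, however. These droplets contain purified protein in buffer, without even lactate for the enzymes to work on, and cell-free droplets with the mix stay essentially stable.

Expect steady whole-droplet fluorescence and a bead-to-droplet ratio that rises with IgG concentration. The student should let binding settle, take the median ratio for each standard, and fit her curve in the ordinary way.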